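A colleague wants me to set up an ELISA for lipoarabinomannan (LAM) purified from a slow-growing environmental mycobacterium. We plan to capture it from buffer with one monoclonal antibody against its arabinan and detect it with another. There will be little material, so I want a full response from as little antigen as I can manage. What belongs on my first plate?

The signal from a given amount of LAM can depend on whether it still carries its esters. Purified M. tuberculosis LAM saturates the CS35/A194-01 sandwich in buffer at about an eighth to a tenth of the usual concentration once deacylated. My money is on esters getting in the antibodies' way, with the breakup of clumps as my second guess.

For our organism and antibodies, a gain is only my hunch, but testing native material alone would never reveal one. I will treat a portion with 0.25 N NaOH, and my first stab will be two hours at 37 °C. After neutralizing and desalting, I will match it by recovered carbohydrate to a portion handled without base, then run parallel twofold dilutions in our own sandwich.

I won't screen by sticking the LAM straight onto polystyrene. With tuberculosis LAM and CS35, that makes a useful treatment look harmful.

If the treated portion saturates at a lower concentration, I will adopt the step. If it does not, or either antibody needs the esters or anchor fatty acids, I will keep our LAM native.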